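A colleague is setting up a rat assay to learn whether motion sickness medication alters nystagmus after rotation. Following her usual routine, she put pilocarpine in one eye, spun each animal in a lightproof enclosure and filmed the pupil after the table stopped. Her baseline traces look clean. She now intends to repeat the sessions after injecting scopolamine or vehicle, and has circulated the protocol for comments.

Clean baselines do not show that this preparation will work after scopolamine. The drug blocks muscarinic receptors on the iris sphincter, where pilocarpine acts, so the treated rats' pupils may become too large to locate reliably. Extra pilocarpine or a change to carbachol would compete at that same site while adding systemic risk.

She should also reduce the sympathetic drive that opens the pupil. Adding brimonidine 0.2%/timolol 0.5% to the pilocarpine does this through brimonidine's alpha-2 inhibition of noradrenaline release. Vehicle animals need the same drops, and the baselines should be repeated with them. Otherwise, eye treatment and drug treatment change together.

The approach comes from experience in mice, without comparative pupil measurements, so rats need their own pilot. She can try brimonidine/timolol at injection, pilocarpine five minutes later and recording about 15 minutes after that, blotting any surplus. She should settle on the lowest dose that preserves tracking in the dark and correct her calibration for pupil size. Alertness, temperature and pulse deserve attention, since brimonidine can sedate and timolol can slow the heart.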